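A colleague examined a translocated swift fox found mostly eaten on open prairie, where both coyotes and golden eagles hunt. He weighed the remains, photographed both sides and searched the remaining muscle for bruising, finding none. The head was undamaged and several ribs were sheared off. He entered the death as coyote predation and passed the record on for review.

The entry is unsupported, because feeding eagles also shear ribs and can kill without piercing the skull. Go back and open the jaws. A fox that bit its attacker may hold feathers after the wounds have been consumed. Photograph any, remove them cleanly and have them identified. Then look beneath the nape and shoulder skin for talon punctures that bled, which would indicate an eagle kill. Eagle feathers in the mouth make it probable if nothing implicates another killer. With neither, enter undetermined. These signs are tentative in swift foxes, so check any site photographs for tracks.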